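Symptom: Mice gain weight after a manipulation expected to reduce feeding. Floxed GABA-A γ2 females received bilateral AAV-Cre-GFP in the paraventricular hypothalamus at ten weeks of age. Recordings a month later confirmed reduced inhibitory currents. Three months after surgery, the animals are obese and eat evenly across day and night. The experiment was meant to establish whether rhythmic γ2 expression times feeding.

Likely cause: The neurons may have died. Adult γ2 deletion can resemble simple disinhibition at four weeks, then cause degeneration by weeks eight to twelve. Obesity with flat rhythms is this nucleus's lesion phenotype, and patching samples only survivors.

Check: Stain the current brains for cleaved caspase-3 and count neurons independently of GFP. Repeat at four, eight and twelve weeks in a new cohort, including Cre-injected wild types to detect vector toxicity. Compare the onset of feeding changes with the onset of degeneration. The evidence for this course is mostly qualitative, so establish your own timing.

Fix: Combine the floxed allele with a Rosa26 lox-stop-lox γ2 copy and inject Cre in adults. This replaces rhythmic expression with constant expression. Confirm steady, near-normal protein at four times of day, preserved inhibitory currents with no day–night difference, and survival through the endpoint. Avoid substituting a developmental cross, which may compensate.

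Interpretation: If neurons are missing, do not attribute the obesity specifically to altered inhibition.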